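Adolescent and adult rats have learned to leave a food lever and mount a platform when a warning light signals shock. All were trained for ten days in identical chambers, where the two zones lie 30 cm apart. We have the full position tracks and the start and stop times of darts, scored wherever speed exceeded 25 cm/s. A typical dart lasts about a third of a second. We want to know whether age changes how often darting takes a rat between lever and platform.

Any crossing that contains a dart has three parts, so its length is

D = d(before) + d(dart) + d(after).

Only the middle part exceeds the threshold. At roughly 30 cm/s for a third of a second, d(dart) is 10 cm. Touching both zones requires 30 cm, so a typical dart cannot be labeled "both" even during a complete crossing. Its label records where the rat sped up.

The missing 20 cm lies in the slower flanks. If they average u cm/s, adding w seconds per side restores about 2uw. Assuming u = 10 gives w = 20/(2 × 10) = 1 s.

Therefore, classify each dart again over [onset − 1 s, offset + 1 s] as lever, platform, both or neither. For the original and new labels separately, fit log[P(category)/P(neither)] = age × day + rat-specific intercept and day slope, and report predicted probabilities.

Because u was assumed, check w against dart-aligned speed and video, then halve and double it. Flag overlaps with shocks or other darts, and compare equal-length non-dart windows matched for rat, cue period and starting zone.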